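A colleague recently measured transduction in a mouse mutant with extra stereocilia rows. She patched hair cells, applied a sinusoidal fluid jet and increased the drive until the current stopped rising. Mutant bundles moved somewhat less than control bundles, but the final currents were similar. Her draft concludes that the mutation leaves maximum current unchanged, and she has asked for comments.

The reduced movement of those many-rowed bundles matters, because some rows may have been understimulated despite the plateau. Driving harder risks splitting them before their channels all open. She should record again at a safe amplitude, placing a step toward the tallest row between two identical bursts and increasing that step cautiously. If the second peak-to-peak current divided by the first exceeds one, and only with the step, her earlier values probably fell short. The technique has little validation, so her own ratios in both genotypes must establish by how much.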